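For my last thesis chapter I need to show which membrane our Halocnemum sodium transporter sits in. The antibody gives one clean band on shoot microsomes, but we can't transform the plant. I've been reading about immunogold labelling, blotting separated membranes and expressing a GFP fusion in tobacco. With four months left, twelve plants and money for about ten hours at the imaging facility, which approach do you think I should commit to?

Commit to blotting separated membranes. Your antibody already works in that assay, it reports on the native protein, and it needs no imaging time. Immunogold could use all ten hours just establishing whether the epitope survives fixation, while tobacco only shows where a tagged, overexpressed protein goes in another species.

Use three plants for optimisation and the other nine as three independent pools, taking shoots so that the plants survive. Start with 10 to 20 g per preparation, if they can spare it. Load 0.5 to 1 mg of fresh microsomal protein on a continuous 15 to 45% sucrose gradient, spin at 100,000 g for 16 hours at 4 °C and collect about eighteen fractions. Avoid step gradients, which crowd different membranes onto the same interface.

Blot equal volumes for your transporter, V-PPase for tonoplast, H⁺-ATPase for plasma membrane, BiP for ER and, ideally, a Golgi or endosomal marker. Then plot the quantified profiles to see which marker your protein follows. Tonoplast is usually the lightest membrane, but it can band deeper in Salicornia and might in its relative Halocnemum, so let the markers identify each peak. Order those antibodies now and test them on microsomes, because poor cross-reaction with Halocnemum is your likeliest delay. Warm samples at 37 °C for loading, since boiling often aggregates membrane proteins.

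Next, confirm the result with a different separation. If it looks like plasma membrane, it should enrich in the upper phase of a PEG/dextran partition, whereas tonoplast stays mostly below. If it overlaps BiP, compare gradients prepared with magnesium and with EDTA, since rough ER becomes lighter when it loses its ribosomes.

Allow one month for setup and six weeks for replicates, leaving the rest for writing. Fix and embed a little tissue at the first harvest so that immunogold, with a preimmune control, remains available if the profiles won't separate. Tobacco is only worth adding if the construct already exists. Consistent cofractionation in two different separations is a defensible basis for the chapter.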